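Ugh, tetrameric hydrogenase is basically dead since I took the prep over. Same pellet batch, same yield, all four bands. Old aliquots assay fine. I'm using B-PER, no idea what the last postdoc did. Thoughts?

My money's on the B-PER step, and I'd switch to sonication with DTT and FMN in the buffer. Good old aliquots clear the assay, and the shared pellets clear expression, so the damage is happening in the prep. B-PER lysis can leave a multisubunit FeFe hydrogenase nearly inactive even though it purifies normally. Whether detergent, cofactor loss or oxidation does the harm is unclear, so change the buffer along with the method. Oxygen deserves its own check, as B-PER straight from the bottle is air-saturated and the postdoc may have worked more anaerobically than you do.

Split one pellet three ways. Lyse one part exactly as you do now, one anaerobically in deoxygenated B-PER, and sonicate the third, matching DTT and FMN in those two. For sonication, use about 5 mL per gram of nitrogen-saturated 50 mM Tris pH 7.5, 150 mM NaCl, 5% glycerol, 1 mM DTT and, if it carries flavin, 2 mM FMN, with 1 mg/mL lysozyme, DNase and a little magnesium. Pulse at about 20% amplitude, 5 seconds on and 5 off, below 10 °C, until protein release plateaus. Flushing with argon and keeping the tip submerged can be enough without a glovebox. If you have no sonicator, give the lysozyme 30 minutes, then do two or three freeze-thaws in a sealed vial.

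Assay the cleared lysates straight away, per mg of protein. If only the detergent-free one works, it's the B-PER treatment, and if both anaerobic ones work, it's air or the missing additives. For a quicker hint today, incubate an old aliquot in degassed B-PER for 30 minutes beside a buffer control.

If all three lysates are active, you're losing it later, so assay the load, eluate and final sample. Look for aerated column buffers, a slow desalt or, if it's a flavin-containing NAD-linked enzyme, lost FMN, which 10 µM added back may rescue. Such an enzyme working with viologen but failing with NAD would point to the diaphorase half or its connection. Some FeFe enzymes may also fade faster without fresh dithionite, so compare buffers with and without it if your resin tolerates it. If all three are dead, consider whether the pellets have thawed or seen air in storage, and grow fresh cells.

Don't bin your current prep before trying an hour under hydrogen with a little dithionite, since oxidised NiFe enzymes often recover, though oxygen-damaged FeFe ones generally don't. And dig out the postdoc's notebook or message them, asking specifically about lysis, reductant and how they kept air out.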